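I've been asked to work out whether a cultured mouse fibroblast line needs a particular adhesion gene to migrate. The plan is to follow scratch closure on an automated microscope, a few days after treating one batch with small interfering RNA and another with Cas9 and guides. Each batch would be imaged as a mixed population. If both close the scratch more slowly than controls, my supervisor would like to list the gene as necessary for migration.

The standard move is to let one method vouch for the other, but both could slow cells that would migrate perfectly well without the gene. Fruit flies show the danger. Strong RNA interference and body-tissue CRISPR against pkm both leave adults stuck in food, while flies inheriting a disabled gene are spared. Should anything similar apply to my fibroblasts, our list would be wrong.

My closest equivalent to those inherited mutants is a stable knockout. I'll isolate two independent clones and confirm by sequencing that every copy is disabled. Then I'll image them beside both treated batches and controls under identical conditions.

If the clones are slow, I'll claim a requirement, ideally after restoring the gene rescues them. If they migrate normally, I'll call it dispensable in this assay. I'll then apply each reagent to knockout and parental cells, comparing each with its own mock treatment. Slowing that persists with no functional target is an artifact.

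My benchmate asks, "Do people know why the flies do that?"

The cause hasn't been pinned down. The best guess is two separate artifacts that resemble each other, though the mutants might instead compensate for a real defect. I need knockouts under either explanation, so I'm starting the clones and keeping the gene off the list until they are scored.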